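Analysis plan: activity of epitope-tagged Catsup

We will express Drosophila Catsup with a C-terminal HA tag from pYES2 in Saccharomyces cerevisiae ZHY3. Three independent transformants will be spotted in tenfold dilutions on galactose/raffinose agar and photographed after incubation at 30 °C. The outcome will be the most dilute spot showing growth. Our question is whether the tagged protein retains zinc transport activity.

Score activity by rescue on 20 µM TPEN, a zinc chelator, with unsupplemented and 3 mM ZnCl₂ induction plates alongside and empty vector on each. Working Catsup slows even this uptake-deficient host by raising cytosolic zinc too far, so requiring improved growth on ordinary medium would reject a functional fusion. Rescue must mean that the tagged strain itself grows better, since inhibition of the control also narrows the difference. We will report rescue combined with selective worsening by zinc as consistent with transport into the cytosol, and retain the fusion on that basis.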